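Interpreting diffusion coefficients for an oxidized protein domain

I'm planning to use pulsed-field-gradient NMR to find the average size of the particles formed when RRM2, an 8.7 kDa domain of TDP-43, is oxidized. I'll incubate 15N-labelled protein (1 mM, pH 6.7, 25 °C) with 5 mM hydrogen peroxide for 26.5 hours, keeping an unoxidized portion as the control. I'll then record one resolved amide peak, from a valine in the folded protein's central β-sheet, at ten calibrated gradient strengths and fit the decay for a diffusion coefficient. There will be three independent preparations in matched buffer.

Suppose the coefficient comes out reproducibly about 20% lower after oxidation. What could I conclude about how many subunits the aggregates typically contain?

Let's ask which molecules produce this peak. They must have a natively folded sheet and tumble fast enough to survive the pulse sequence. In a large aggregate, a rigid core amide broadens beyond detection, while unfolding moves it elsewhere. So we're mostly measuring surviving folded monomer and perhaps small oligomers. If most of the protein became invisible aggregate, that bias would be overwhelming.

It's tempting to say that 20% slower diffusion means a 25% larger radius, twice the volume, and therefore dimers. But what if there were no dimers at all? Monomers exchanging briefly with large particles could give the same slowing. Higher viscosity could contribute too, although at about 9 mg/ml it would need extended aggregates or incipient gelation to explain everything.

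We therefore can't infer a typical subunit count. We can say only that the molecules still giving this folded peak diffuse 20% more slowly, which is compatible with much larger aggregates being present.

Let's compare the peak's integral with the control's to estimate the missing fraction, and add an inert diffusion standard for viscosity. For subunit numbers, we need analytical ultracentrifugation or size exclusion with multi-angle light scattering, accounting for any material that pellets or isn't recovered.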